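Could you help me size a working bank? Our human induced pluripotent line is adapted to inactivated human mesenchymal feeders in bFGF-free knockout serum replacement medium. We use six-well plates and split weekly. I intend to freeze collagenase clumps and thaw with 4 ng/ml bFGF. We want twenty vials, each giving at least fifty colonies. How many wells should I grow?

Your calculation rests on recovery steps designed for a different culture environment. What helps cells in one environment can hinder them in another, and scaling up simply builds that loss into the budget. Both the clumps and the bFGF are likely to depress your yield, so you would grow extra plates to make up an avoidable shortfall.

With your feeders, single cells released by Accutase return more colonies than collagenase clumps, and need no ROCK inhibitor to do so. Probably their sheer number offsets their poor individual survival. Added bFGF suppresses their recovery. There is no dependable figure for the gain, so you need a pilot.

Freeze matched wells both ways. For single cells, use 1 ml of Accutase for about nine minutes at 37°C, dilute with 4 ml of medium, strain, and spin for five minutes at 200 × g. Thaw a twelfth of each one-well vial into each of three feeder wells, without bFGF. Count undifferentiated, alkaline phosphatase-positive colonies around day 12 and multiply the mean by twelve. Provided markers and karyotype are normal, divide your 1,000 required colonies by the better yield to get the minimum number of wells.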